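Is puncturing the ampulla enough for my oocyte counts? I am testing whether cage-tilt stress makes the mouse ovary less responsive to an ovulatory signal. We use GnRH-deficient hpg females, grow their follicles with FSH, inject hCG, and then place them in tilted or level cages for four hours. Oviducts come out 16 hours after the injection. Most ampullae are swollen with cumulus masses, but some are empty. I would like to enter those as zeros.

Yes, enter the zeros and compare your groups as planned. You would need to open the rest of the oviduct if the mice could have ovulated ahead of schedule, as naturally cycling females stressed on proestrus sometimes appear to do. Their oocytes can be past the ampulla by morning.

Your hpg females cannot generate their own LH surge, so the hCG injection starts the clock, and the stress came afterward. Sixteen hours later, released oocytes are only about four hours old and still sit where you are counting them.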